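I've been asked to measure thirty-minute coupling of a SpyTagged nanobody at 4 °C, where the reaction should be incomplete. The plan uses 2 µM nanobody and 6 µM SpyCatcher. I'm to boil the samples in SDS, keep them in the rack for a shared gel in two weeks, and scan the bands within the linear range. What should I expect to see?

I notice that the measurement comes long after the moment it is supposed to describe, with nothing separating the reactants meanwhile. If any activity persists, I'll see less starting material and more product than there was. Plant biologists meet this when roots digest the chitin signal applied to them, so that the dose present is soon below the dose recorded.

My spare SpyCatcher could similarly use up the free nanobody. I expect sharp bands, but possibly too much conjugate, making cold coupling look better than it is. Linear densitometry won't tell me when a bond formed.

Coupling apparently can continue in boiled SDS samples, perhaps because SpyCatcher refolds. The error might reach twofold, but the evidence is too slight to give me a correction factor, and a stored value would be only an upper bound. I'll set up my own gel beforehand, add SDS buffer at thirty minutes, heat at 95 °C for five minutes, and run it right then beside unreacted nanobody.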